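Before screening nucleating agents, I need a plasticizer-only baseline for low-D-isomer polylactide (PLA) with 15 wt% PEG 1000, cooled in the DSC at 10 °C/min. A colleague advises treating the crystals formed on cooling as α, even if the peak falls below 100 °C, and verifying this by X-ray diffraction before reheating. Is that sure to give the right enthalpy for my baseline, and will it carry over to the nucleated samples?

Yes, for the baseline. That blend cools to α despite its low peak and pre-melting exotherm. Using α′ would raise the baseline by roughly 30% of its value, understating your additives' benefit.

Divide heat per gram of PLA, integrated from the melt to T (°C), by 45.7 + 0.74T − 0.0011T² J/g. Assign reheating gains separately.

An untested nucleator needs its own check. Compare each cooled specimen's (110)/(200) and (203) positions with neat PLA crystallized at 140 °C (α) and 85 °C (α′). Use the α enthalpy for the baseline and every candidate matching α, and subtract 24.8 J/g for any matching α′.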